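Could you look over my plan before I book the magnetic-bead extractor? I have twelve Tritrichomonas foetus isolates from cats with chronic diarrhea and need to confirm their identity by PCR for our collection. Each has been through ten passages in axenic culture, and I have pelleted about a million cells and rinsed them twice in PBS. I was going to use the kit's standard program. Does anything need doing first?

Go ahead with the standard program. Extra cleanup matters when cat feces itself enters the extractor, because stool inhibitors can follow the DNA and delay PCR. A chloroform:methanol wash before lysis is worth piloting there. Your material is rinsed cells from serial axenic culture, so the original stool is long gone and that wash has no purpose. Lyse the pellets, extract as the kit directs, and run your identification PCR with a known positive, an extraction blank and a no-template control. Interpret the results normally if those controls behave.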